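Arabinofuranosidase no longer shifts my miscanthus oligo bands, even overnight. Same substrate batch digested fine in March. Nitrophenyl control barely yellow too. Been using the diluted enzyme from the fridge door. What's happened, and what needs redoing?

Your diluted enzyme has almost certainly lost activity. The weak nitrophenyl control points away from the miscanthus substrate, and dilute enzymes keep poorly in the fridge, where they can stick to the tube, unfold or grow contaminants.

Make a fresh dilution from the concentrated stock and test old and new side by side on the nitrophenyl substrate, with fresh buffer and a no-enzyme blank. Give them 10 to 15 minutes at your usual temperature, then add sodium carbonate, since nitrophenol is barely yellow at acidic pH. If only the new dilution works, bin the old one. If both work, suspect your previous buffer. If neither does, check the buffer pH and try an unopened or borrowed vial before reordering.

Redo every digest made with that dilution since it last passed a control, including partial shifts, because bands that stayed put can't be called resistant. The March results stand, and the substrate needn't be remade. Any unlabelled leftovers from the failed digests can simply take fresh enzyme. Include a sample that shifted in March as your positive control.

From now on, dilute only what you need that day, ideally in buffer with 0.5 to 1 mg/ml BSA. Store the stock as the supplier directs, and don't freeze it if it's an ammonium sulphate suspension.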